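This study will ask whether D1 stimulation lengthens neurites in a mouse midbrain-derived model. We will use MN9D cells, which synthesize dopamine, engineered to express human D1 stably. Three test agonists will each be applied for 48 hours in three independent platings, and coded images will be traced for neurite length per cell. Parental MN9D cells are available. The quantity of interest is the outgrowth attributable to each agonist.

Subtracting vehicle from treatment is the conventional analysis, but it can understate an effect if the cells already stimulate their own receptor. NS-1 cells stably expressing human D1 do exactly that with the dopamine they produce. Reserpine inhibits their spontaneous outgrowth by depleting dopamine, and added agonist still works. If our MN9D line shares this behavior, its vehicle wells will also be partly stimulated.

**Qualification run.** We will compare parental cells at 48 hours with D1 cells receiving vehicle, SCH-23390 to block D1, reserpine, SKF81297 to activate D1, or reserpine with SKF81297. Every drug will be at 10 µM.

**Estimate.** Within each plating, we will subtract mean control length from mean agonist length in the same medium, then summarize those differences across platings.

**Choice of medium.** If D1 cells match parental cells in vehicle and respond to SKF81297, ordinary medium will be retained. If their baseline is elevated, falls with reserpine and recovers with SKF81297, all three agonists will be tested in 10 µM reserpine, with reserpine plus vehicle as the control.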